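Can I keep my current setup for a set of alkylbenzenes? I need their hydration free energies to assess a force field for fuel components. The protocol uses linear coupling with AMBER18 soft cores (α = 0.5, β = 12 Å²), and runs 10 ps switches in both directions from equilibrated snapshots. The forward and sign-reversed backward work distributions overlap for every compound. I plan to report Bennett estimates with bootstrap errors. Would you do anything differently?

Your setup is fine, and the switching time is the main reason.

I would answer differently if you were running at around 5 ps. At that speed, linear coupling can add a couple of kJ/mol of error, or considerably more with less suitable soft-core settings. The better default there is enveloping distribution sampling with a negative smoothness parameter, which reduces dissipation mostly during cavity formation. It is especially useful for bulky solutes.

By 10 ps, though, both approaches match equilibrium hydration free energies for small molecules. You might still dissipate a little less by changing paths, but you should not expect a more accurate answer. Your soft-core values are sound, and you already have the overlap that Bennett's estimator needs.

Feed both sets of work values into the estimator, with signs arranged so that the result describes transfer from gas to water. For the error bars, resample the forward and backward switches separately and repeat the estimate. Keep linear coupling and report the values as planned.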